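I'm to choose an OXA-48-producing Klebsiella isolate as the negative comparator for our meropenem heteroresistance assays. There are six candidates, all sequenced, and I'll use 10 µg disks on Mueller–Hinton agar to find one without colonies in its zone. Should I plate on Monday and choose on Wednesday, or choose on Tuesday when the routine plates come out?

I'd be selecting for an absence, on a timetable made for ordinary growth. That favors anything merely slow, since it looks inert until its time comes. Tumor vaccine screens in mice have this trouble: a useful antigen can seem inactive at the antiviral peak and show a response weeks later. My late responders would be survivors near the disk, and I could end up using a positive as our standard negative.

Wednesday, then. These producers can show colonies at 40 hours where there were none at 20. I'll photograph on Tuesday, label clear zones undetermined, and reincubate. A susceptible strain and a meropenem–avibactam disk will stay in equally long as checks on drug decay. I'll shortlist only candidates still clear at 40 hours.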